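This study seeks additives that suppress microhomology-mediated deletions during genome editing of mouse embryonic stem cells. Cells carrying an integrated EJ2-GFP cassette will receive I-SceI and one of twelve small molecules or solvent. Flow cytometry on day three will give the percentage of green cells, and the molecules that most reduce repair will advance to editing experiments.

Ranking will wait until each molecule and solvent have been tested without I-SceI at identical dose and exposure. Fluorescence caused by an additive alone could offset reduced repair, making us discard a useful inhibitor. How often this happens is unknown.

Molecules that leave background unchanged will be scored against solvent. Those raising it appreciably relative to the nuclease-induced signal will be marked confounded and reassayed using non-replicating reporter plasmids cut beforehand. For each treatment, percent repair will be 100 times the cut-plasmid signal divided by the intact-plasmid signal, both normalized to a transfection marker.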